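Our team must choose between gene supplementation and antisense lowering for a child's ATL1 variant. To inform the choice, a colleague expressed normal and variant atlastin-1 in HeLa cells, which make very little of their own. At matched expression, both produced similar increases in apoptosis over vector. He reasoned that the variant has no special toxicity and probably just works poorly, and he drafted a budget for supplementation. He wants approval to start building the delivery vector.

Hold the budget, because the choice of therapy depends on a mechanism this assay has not established. Supplementation would leave a toxic variant in place.

HeLa cells express the related proteins atlastin-2 and atlastin-3. Their activity could make added normal atlastin-1 harmful, erasing the contrast with a toxic variant. Support for this effect is limited and comes from another protein family, so it needs a direct test.

Measure both relatives and deplete the abundant ones, using an siRNA dose that vector-only cells tolerate. A day later, introduce vector, normal or variant plasmid into both depleted and control-siRNA cultures. Measure survival and caspase activation, verifying knockdown and matched expression by blot. Scale each result to vector with the same siRNA, test the construct-by-siRNA interaction over independent runs, and confirm with another siRNA.

If only the variant remains toxic, lowering it becomes the leading strategy. If both do, check depletion and adjust expression. Before funding either program, compare the child's cells with corrected controls and see whether reducing the variant rescues them.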